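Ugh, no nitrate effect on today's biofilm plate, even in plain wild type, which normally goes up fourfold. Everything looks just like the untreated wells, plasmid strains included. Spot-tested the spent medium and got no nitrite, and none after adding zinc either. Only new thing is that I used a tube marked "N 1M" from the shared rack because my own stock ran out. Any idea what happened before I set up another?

Most likely that tube wasn't nitrate. "N" could easily mean NaCl or ammonium chloride, and having neither nitrate nor nitrite in the medium fits with every well looking untreated.

No color after zinc can also mean that the cells reduced everything past nitrite, or that the test failed, often from too much zinc. Complete reduction wouldn't explain losing your usual biofilm response, though.

To settle it, dilute the suspect stock to about 1 mM and test it alongside known nitrate at the same concentration and a water blank. Include leftover uninoculated treatment medium if you have any. Add the reagents, then just a few grains of zinc, and allow ten minutes. If only the known nitrate turns red, the tube was wrong. Red before zinc means nitrite, and no color in the known nitrate means the test needs fixing. If the tube does contain nitrate, check your dilution and whether it actually went into the medium.

Either way, make fresh stock for the next plate, using the same salt as before. For 10 mL of 1 M, dissolve 0.85 g sodium nitrate or 1.01 g potassium nitrate and filter-sterilize. Spot-test the finished medium before inoculating, and keep wild type with and without nitrate as your control. Today's plate says nothing about how your plasmid strains respond.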